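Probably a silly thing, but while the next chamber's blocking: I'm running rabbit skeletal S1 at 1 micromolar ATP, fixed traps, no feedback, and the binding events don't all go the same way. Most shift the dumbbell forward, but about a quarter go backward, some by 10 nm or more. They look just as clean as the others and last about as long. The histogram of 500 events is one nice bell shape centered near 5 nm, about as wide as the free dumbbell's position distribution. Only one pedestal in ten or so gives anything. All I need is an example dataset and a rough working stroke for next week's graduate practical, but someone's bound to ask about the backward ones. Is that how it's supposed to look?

Yes, that's exactly how it should look. Thermal motion swings the dumbbell back and forth, and myosin catches it wherever it happens to be, then adds its stroke. A head that binds at minus 15 nm and strokes forward 5 nm appears as a 10 nm backward event.

For the practical, I'd show it in this order:

1. Show a raw trace with events in both directions, pointing out that the drop in noise identifies binding.

2. Overlay the free-position and event histograms, normalized to equal area. They have about the same width, and the shift between them is the working stroke. Your 5 nm is typical for skeletal S1.

3. Have the students predict the backward fraction. A Gaussian with a 5 nm mean and a standard deviation of 7 to 8 nm puts about a quarter of events below zero. With 500 events, that spread gives a standard error near 0.3 nm, excluding calibration error.

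Keep all the backward events in the average, because dropping them inflates the stroke. If you add data from the next chamber, determine forward separately for each dumbbell, since actin polarity sets the direction. What you already have is enough for next week.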